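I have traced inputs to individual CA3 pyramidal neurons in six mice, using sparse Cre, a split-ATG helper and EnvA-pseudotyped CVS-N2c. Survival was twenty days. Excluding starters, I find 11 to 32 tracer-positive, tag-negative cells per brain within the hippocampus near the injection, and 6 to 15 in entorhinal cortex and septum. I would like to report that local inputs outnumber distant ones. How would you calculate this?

Ordinarily one divides local by distant counts, but that includes cells infected directly through Cre-independent TVA leak. Your helper design and pseudotyping do not prevent this, and it could explain much of your local labelling while sparing distant regions.

Run several no-Cre mice with matching batches, doses, coordinates, sampling and twenty-day survival. Calculate (mean local − mean control)/mean distant. Then, for every brain, calculate (local − highest control)/distant. Keep brains that fail to exceed that control, reporting their local labelling as indistinguishable from background. Claim a local majority only if the ratio remains above one.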